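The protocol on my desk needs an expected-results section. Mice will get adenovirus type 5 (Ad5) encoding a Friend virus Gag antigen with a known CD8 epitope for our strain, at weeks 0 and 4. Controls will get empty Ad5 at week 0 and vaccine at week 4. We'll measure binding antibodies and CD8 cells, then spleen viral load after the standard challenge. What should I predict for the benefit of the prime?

With Friend virus inserts one tends to worry that CD8 cells will have nothing to recognize, but ours has a known epitope.

I'm more interested in the control's first injection, which is immunogenic in its own right and shares its shell with the second. When a control treatment alters the response to what comes next, subtracting it mixes two effects: what the real treatment gave, and what the control did.

Here that second effect is Ad5 exposure. Ordinarily it suppresses both antibody and CD8 responses to an encoded antigen, so I predict a CD8 gap that overstates the prime. Antibodies are harder. For unknown reasons, prior Ad5 can raise binding antibodies to Friend virus antigens, even while abolishing CD8 priming. That gap could shrink, and I'd wrongly call the prime useless for antibody. Nor can I infer viral load from it, since improved protection is known only with a capsid-display vector, which ours isn't.

The exception rests on little evidence, and labs get opposing results on similar schedules. I'll write that suppression is the default expectation, that empty vector is not a neutral control, and that we will determine its effect ourselves.

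That takes four matched groups: vaccine twice (A), buffer then vaccine (B), empty vector then vaccine (C), and buffer twice (D) as the challenge baseline. A − B will be the prime's benefit, using mean log titers. C − B gets its own two-sided test and confidence interval for antibodies, for CD8 cells and for viral load. If virus is undetectable in both A and C, I'll report the detection limit and make no claim that they are equivalent.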